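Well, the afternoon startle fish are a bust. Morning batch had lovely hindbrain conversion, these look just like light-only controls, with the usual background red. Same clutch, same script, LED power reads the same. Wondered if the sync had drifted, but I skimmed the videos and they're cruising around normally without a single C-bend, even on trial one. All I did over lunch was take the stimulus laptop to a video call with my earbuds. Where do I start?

Start with the laptop's audio output. If your startle stimulus goes through the sound card, it was probably still being sent to your earbuds, or the call left it muted or turned down. No C-bends even on trial one suggests the fish never got a stimulus, which would make them light-only controls. Drifting sync wouldn't remove the behavior.

Run one trial with a dish of water and a fingertip on the speaker or platform, then work through these:

1. If the sound is going elsewhere, turn off Bluetooth, select the rig's output and restart MATLAB, Python or whatever runs the script. Audio libraries often keep the device they found at startup, and device numbers can shift.
2. If it is weak or muted, quit the call app, which can turn other sounds down, and restore the morning's system and app volumes.
3. If the settings are right but nothing happens, reseat the cable you unplugged at lunch and check the amplifier's power. For a USB-driven tapper, check whether the port assignment changed.

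Once the stimulus is back, try a few spare fish with the violet off. If you didn't record the morning's volume, match an accelerometer reading if you have one, or the response rate in the morning videos. Check stimulus and LED timing once too, since changing audio devices can change latency. If the dish is getting its normal vibration and fresh fish still don't respond, compare water temperature and depth with the morning's.

Use fresh siblings for the rerun, today if you can, because the afternoon fish already carry a dose of background red. Log that batch as a suspected stimulus failure and keep the morning data.

To prevent a repeat, have the script select the output by name and stop if it is missing, and watch for a C-bend in a spare fish before each batch.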